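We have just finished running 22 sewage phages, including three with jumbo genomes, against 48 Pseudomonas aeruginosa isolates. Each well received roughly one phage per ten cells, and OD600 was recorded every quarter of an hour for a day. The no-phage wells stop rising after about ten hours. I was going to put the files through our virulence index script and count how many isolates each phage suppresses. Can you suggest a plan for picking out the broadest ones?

Change the script's endpoint to 24 hours for all pairs. Certain jumbo phages lyse this species only after the controls plateau, where the usual index ends, so a broad candidate could look useless. Calculate R as infected area over same-isolate control area for 0–24 hours, and rank phages by how many isolates give R below 0.8, assuming that clears your control scatter. Give speed separately, as the hour when cumulative R first crosses below 0.8. Not every jumbo phage need behave this way, so score both windows and examine the disagreements.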